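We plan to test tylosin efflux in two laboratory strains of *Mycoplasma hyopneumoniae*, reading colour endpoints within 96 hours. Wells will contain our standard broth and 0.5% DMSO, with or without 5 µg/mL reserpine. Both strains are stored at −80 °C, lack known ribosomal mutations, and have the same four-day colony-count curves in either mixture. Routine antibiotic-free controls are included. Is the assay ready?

Whenever living cells face a lengthy treatment, injury can masquerade as the effect being sought. A toxic protein delivered to nerves by a gene vector, for example, can appear to spread, possibly because dying endings release the vector. The counterpart here would be reserpine slowing acid production and exaggerating antibiotic sensitivity, a real risk at the customary 20 µg/mL, which inhibits this species.

For that to happen, the planned exposure must impair growth. These strains multiply normally at this dose, in this broth, for the whole assay.

Run it unchanged. Divide the minimum inhibitory concentration without reserpine by that with it, and read a reproducible ratio of four or more as support for efflux.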